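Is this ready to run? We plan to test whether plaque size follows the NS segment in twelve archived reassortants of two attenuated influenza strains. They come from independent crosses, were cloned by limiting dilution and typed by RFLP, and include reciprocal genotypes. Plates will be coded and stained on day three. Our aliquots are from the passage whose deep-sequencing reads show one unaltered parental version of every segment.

Best answer: Tracing a trait through stocks labelled by a few markers is risky when the labels are all you know, because extra populations and changes between markers go unseen. Influenza reassortants cloned by dilution and typed by digest can retain both parents' versions of a segment, probably from multiple founding particles, and often carry mutations. Either could get the wrong segment blamed.

That requires unexamined sequence in the material tested. Your reads cover every segment of the very passage going onto the plates, and the independent crosses guard against one clone's peculiarities.

Run it as planned. Put both parents in each assay, measure the coded plates, and accept the assignment if plaque size consistently follows NS across the panel.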